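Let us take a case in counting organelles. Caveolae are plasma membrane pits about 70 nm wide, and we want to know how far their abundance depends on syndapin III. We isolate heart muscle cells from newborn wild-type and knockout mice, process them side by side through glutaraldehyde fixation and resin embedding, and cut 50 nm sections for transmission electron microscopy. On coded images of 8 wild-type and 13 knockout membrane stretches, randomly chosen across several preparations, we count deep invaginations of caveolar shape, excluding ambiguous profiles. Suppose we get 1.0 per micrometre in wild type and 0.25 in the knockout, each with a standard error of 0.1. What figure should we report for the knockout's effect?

We read the fall from 1.0 to 0.25 per micrometre as a 75% loss. Could preparation have produced it? Glutaraldehyde acts slowly and fixes lipids poorly, so it may reshape some pits, and thin sections miss others. However, both genotypes were processed together and counted blind, so shared losses cancel in the ratio. Fixation would have to alter one genotype about fourfold relative to the other, which we have no reason to expect. Sampling scatter is already reflected in the errors, and the difference is about five times its standard error of 0.14. We therefore report about 75% fewer morphologically identifiable caveolar profiles, with a rough 95% confidence interval of 55–95%.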